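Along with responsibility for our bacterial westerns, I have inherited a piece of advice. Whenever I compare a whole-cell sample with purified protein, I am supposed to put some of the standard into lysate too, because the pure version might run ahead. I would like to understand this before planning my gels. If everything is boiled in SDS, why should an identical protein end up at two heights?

The mechanism is unsettled. The effect itself is clear for CfaB: it runs higher in E. coli whole-cell lysate than when purified, and adding lysate brings the pure protein up to about the native position. For our other proteins, I should treat that as a possibility to control for.

Boiling in SDS does not remove the rest of the sample. Salt, lipids, detergent and total load can all affect mobility, so height only approximates mass. I therefore cannot call a protein modified just because it trails a pure standard.

Fortunately, I need not identify the responsible ingredient, since a matched mixture reproduces the cell contents, buffer and load together. I need lysate without the target, so that I can tell the band comes from what I added, and it must match my samples in buffer and cell density.

My first gel will carry 500 ng of standard alone, 500 ng in that lysate, and the lysate alone to show background, all in equal volumes. I will read my samples against the mixture.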